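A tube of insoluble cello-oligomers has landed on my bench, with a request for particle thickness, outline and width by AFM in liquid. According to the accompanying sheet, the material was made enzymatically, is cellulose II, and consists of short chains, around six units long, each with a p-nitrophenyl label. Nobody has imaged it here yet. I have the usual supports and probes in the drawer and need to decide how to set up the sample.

What catches my attention is that these are short, labelled chains assembled into sheets, so my habits from native nanocrystals may not carry over. The aromatic group tempts me towards graphite. However, on graphite I should expect soft, roundish objects and scan-line artefacts, whereas hydrophilic mica should give rigid sheets. Both would be about as tall as I predict, so thickness would never warn me about a misleading width. That makes mica my most important decision.

My instinct is also to adsorb from a dilute drop and keep everything wet, but I have no evidence that this works here. I will begin with the established preparation. I will suspend the solid in water at about 4 mg/mL, cleave about 1 cm² of mica, and spread 60 µL on it without any surface treatment. It then dries in air for 16 hours at room temperature. In the morning I will rinse it with deionised water, nudge the droplets off with carbon dioxide, and enclose it with nail polish. After the polish sets, I will mount it and pipette on about 220 µL of 50 mM sodium acetate, pH 5.0.

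Since the tip can sweep sheets aside, I want gentle tapping with a soft, sharp probe, around 0.25 N/m and 5 nm in radius. I will look between the aggregates for sheets lying alone and profile each several times. If there are too few, I will load less and keep that loading for any later batches.

My yardstick is 0.5 nm times the degree of polymerisation, plus a bit for the label. At 8–10 nm I would suspect two layers or longer chains. I will trust edges only if they hold in trace, retrace and a rescan. I will log phase without leaning on it, because stickiness contributes as well as stiffness.

My report will specify particles bound to mica, dried and rehydrated, since I cannot say what those steps change. The support preference rests on sparse evidence, which I can check with a second aliquot on graphite.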